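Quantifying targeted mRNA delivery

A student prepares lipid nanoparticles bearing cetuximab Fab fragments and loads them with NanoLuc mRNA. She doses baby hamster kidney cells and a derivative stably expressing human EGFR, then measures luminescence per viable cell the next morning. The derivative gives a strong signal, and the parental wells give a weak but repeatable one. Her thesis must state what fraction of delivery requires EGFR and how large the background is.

Background should be measured in the same cells with the receptor blocked. Parental hamster cells are not necessarily EGFR-negative, and cetuximab may bind their receptor despite missing that of the mouse. Subtracting them measures only the gain from adding human EGFR. This barely alters the strong corrected signal, but it can overstate background many times over.

1. Prepare vehicle, nanoparticle, and nanoparticle-plus-cetuximab wells for both lines.
2. Supply the free cetuximab one hour before dosing and throughout exposure. Begin around 80 µg/mL and titrate to a plateau.
3. Normalize, then subtract the matching vehicle value to obtain U without blocker and B with it.
4. Report (U − B)/U as each line's EGFR-dependent fraction and B as its background.

If parental U reproducibly exceeds parental B, hamster EGFR probably contributes. Staining with cetuximab strengthens this interpretation, and knockout can confirm it. An isotype antibody should leave delivery unchanged, and irrelevantly targeted particles should read close to B.

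Support for the hamster effect is limited and does not come from lipid nanoparticles, whose blockable share may be smaller. Parental subtraction remains acceptable if blocking leaves the parental signal unchanged and nonspecific uptake is similar in both lines.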